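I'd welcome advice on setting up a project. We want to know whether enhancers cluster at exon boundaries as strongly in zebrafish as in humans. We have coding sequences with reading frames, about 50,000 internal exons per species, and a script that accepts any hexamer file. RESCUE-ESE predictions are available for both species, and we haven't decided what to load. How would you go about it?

The choice to think hardest about is whether to give each species its own predicted standard. That sounds fair, but predictions have quirks, and once the standard varies along with the subject you cannot tell whose quirks you are measuring.

Here the native choice is probably the wrong one. About nine-tenths of the zebrafish list is not shared with human, and that portion is C-rich and A-poor, the opposite of many verified enhancers. The list favours amino acids avoided near zebrafish boundaries, though these boundaries behave much like ours. Clustering in fish would probably appear weakened or inverted.

I would let two tests choose the file. First compare the base composition of shared and species-specific motifs with coding sequence and verified enhancers.

Then measure the boundaries without motifs. Trim exons to whole codons, halve them, and regress amino acid frequency on distance over codons 2 to 34 at each end. Splitting leucine, arginine and serine into twofold and fourfold blocks gives 23 groups. Score each group's representation in the list against random sets drawn at genomic codon frequencies, and rank-correlate scores with slopes. You want a negative value.

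If the species' slopes agree but the fish list gives a positive value, test the human list and the shared set likewise, as both are unproven in fish. Scan both species with those that pass, and report the suspect motifs separately.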